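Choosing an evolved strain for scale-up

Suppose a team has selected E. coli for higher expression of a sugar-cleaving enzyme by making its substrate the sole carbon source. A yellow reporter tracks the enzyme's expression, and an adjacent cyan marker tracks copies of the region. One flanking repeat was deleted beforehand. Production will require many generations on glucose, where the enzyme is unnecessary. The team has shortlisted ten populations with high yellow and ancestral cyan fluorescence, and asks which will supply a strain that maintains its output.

Stability depends on why expression rose, and this shortlist may be rich in unstable amplifications. Deleting a repeat leaves repeat-independent duplications available, and these can compete with rare beneficial substitutions. A duplication that excludes the cyan marker is still selected, however near the marker lies. It then expands or collapses at roughly 10^-3 to 10^-1 per generation, so output may decay on glucose. The choice therefore requires counting the enzyme gene itself.

1. Streak each population, and pick one bright yellow colony and one resembling the ancestor. Limit growth without selection, or the copies may disappear before you count them.
2. Perform qPCR on the enzyme gene and a distant single-copy reference. Calculate ΔΔCt = (target Ct − reference Ct) in the clone − (target Ct − reference Ct) in the ancestor. At efficiencies close to 100%, copy number is 2^(−ΔΔCt), so a ΔΔCt of −2 means four copies. Set the single-copy range from ancestral replicates.
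3. Sequence the promoter of every tested clone.
4. Read fluorescence after brief nonselective growth, since growth differences distort comparisons. Subtract background, calculate the fold increase over the ancestor, and divide by copy number. In a multicopy clone, a result near one points to dosage alone. A clearly higher result suggests an additional mutation, although part of that clone's output still rests on unstable copies.
5. Withhold judgment on single-copy clones with ancestral promoters until you have searched further upstream and for trans-acting changes.
6. Rebuild candidate promoter mutations in the ancestor, and sequence junctions to establish the boundaries of amplifications.

Advance single-copy clones with confirmed promoter mutations, or their reconstructions, and check output over a production-length passage on glucose.

The shortlist may contain many such clones or none. Evidence on the proportions is limited to short-term evolution at one locus, and they vary with the starting promoter and selection. Before repeating the selection, measure growth against inducible expression in the selective medium. Early saturation means amplification alone can satisfy demand and hold back promoter mutants, whereas higher demand allows both together.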